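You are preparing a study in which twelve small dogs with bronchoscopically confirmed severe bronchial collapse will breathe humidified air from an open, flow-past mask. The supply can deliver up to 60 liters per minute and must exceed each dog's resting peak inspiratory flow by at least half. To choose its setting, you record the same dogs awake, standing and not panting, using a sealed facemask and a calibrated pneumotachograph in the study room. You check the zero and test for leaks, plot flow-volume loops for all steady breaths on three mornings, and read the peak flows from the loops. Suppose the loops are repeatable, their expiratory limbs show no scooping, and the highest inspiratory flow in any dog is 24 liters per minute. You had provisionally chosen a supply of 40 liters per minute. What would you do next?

One and a half times 24 liters per minute is 36, so a supply of 40 meets the requirement provided that 24 is a fair measure of the highest resting peak. The true peak would have to exceed about 26.7, roughly eleven percent above my reading, before the setting fell short.

The absence of scooping deserves a moment, because these dogs have severe bronchial collapse, and an instrument that missed real features of the loop might also miss the peak. But scooping reflects expiratory flow limitation, and quiet breathing need not generate enough pressure or flow to reveal it. Collapse that is striking during a cough or forced expiration can leave a tidal loop looking ordinary. The diagnosis rests on bronchoscopy, so the loops do not have to confirm it. Moreover, the bronchi lie inside the chest and tend to be pulled open during inspiration, which is the phase I need. The expiratory shape gives me little reason to distrust that number.

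A leak around the mask would make me underestimate flow, and a zero offset would shift it, but I checked both and used a calibrated pneumotachograph. Using all steady breaths on three mornings makes it unlikely that I selected a quiet spell, and I am taking the highest value in any dog. The sealed mask does add some resistance, which could trim the peak, while its dead space tends to deepen breathing and raise it. I would expect little net underestimate with ordinary equipment. Panting could produce much higher flows, but the requirement concerns rest, and I measured these same dogs awake in the room where they will be studied.

Turning the supply up to 60 would buy margin that the measurements do not call for, while adding noise and draft that could unsettle small dogs and making humidification harder. I am confident enough in the inspiratory figure that further airway testing would not change my choice. I will set the supply at 40 liters per minute and begin the study.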